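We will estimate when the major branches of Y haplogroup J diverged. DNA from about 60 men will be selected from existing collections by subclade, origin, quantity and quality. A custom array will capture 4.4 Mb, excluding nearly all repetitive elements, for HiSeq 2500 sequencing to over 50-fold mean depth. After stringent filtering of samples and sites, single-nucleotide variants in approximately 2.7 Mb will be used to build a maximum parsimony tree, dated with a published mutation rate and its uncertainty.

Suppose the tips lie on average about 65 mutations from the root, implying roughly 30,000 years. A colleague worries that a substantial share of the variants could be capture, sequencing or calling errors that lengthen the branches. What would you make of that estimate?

The targeted Y sequence is haploid, so at 50-fold depth a true variant appears in nearly all of several dozen reads, whereas a random error appears in one or two. Capture mainly affects coverage, and the main source of convincing false calls, mismapping between repeats, is largely removed by the array design and filtering.

The numbers show how badly this would have to fail. Each mutation represents about 460 years, so inflating the age by even 10% would take about six false calls per man, or several hundred across the study if they were private. That is implausible for stringently filtered haploid calls at this depth. Systematic artefacts would tend to recur on unrelated branches and stand out as conflicts in the tree. Even one surviving error per man would add only about 1.5%, well within the mutation rate's uncertainty of roughly 10–15%.

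I would accept about 30,000 years as the age of the sampled lineages' common ancestor, reported with an interval of several thousand years either way that reflects the rate and mutation counts.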